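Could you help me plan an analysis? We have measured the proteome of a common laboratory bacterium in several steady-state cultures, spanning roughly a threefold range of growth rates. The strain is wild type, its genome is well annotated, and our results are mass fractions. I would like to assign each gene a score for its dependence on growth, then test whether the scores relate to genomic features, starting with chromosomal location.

Treat your experiment as one contribution to a consensus. Scores from any single study reflect its particular errors and conditions, enough to give many genes the opposite sign and to bury or invert a genome-wide relationship.

Spend most of your effort finding data. Take every wild-type, steady-state dataset for your species in which the fastest growth is at least twice the slowest. Flasks and chemostats both qualify, as does ribosome profiling if synthesis is an acceptable stand-in. You want dozens of conditions in all.

Next, put everything on one reference annotation and into copy fractions. For your data, divide by molecular weight and renormalize. Within a dataset, drop genes detected in fewer than half the conditions. Add a pseudocount around the smallest observed fraction, roughly 10⁻⁸, and also try leaving zeros out, because they can drag a line badly.

Fit ln(fraction) against growth rate one dataset at a time, so that baseline differences between laboratories cannot pose as growth responses. Require at least three conditions, and record each slope k with its standard error SE. Score each gene as Σ(k/SE²)/Σ(1/SE²), provided it appears in most datasets. Inspect the weights, since a few points can line up by luck and gain undue influence. These weights and thresholds are reasonable starting choices, without proof that they are best.

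Now correlate the scores with location, and report sign agreement and each dataset's individual trend alongside. To learn whether noise still matters, draw about 100 random sets of conditions at each of several sizes, repeat the fitting and averaging, and graph the correlation against size. Continued strengthening at full size means you are probably underestimating it. The benefit of more conditions has been examined in few species, so this graph is your own check.

The scores average across environments. A question about one specific nutrient limitation needs data from that limitation.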